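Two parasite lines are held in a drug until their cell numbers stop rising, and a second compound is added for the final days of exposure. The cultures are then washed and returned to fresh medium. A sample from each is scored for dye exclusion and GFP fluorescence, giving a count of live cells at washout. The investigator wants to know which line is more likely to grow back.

The cells were not dividing when they were scored. Dye exclusion requires only an intact membrane, and fluorescence only leftover protein, so a permanently arrested cell can pass both tests.

Suppose a culture holds N cells that score as live, each with a small, independent chance q of founding a population by your deadline. The chance that none does is about exp(−Nq), so the culture recovers with probability

p ≈ 1 − exp(−Nq).

Staining supplies N but leaves q unknown, and q can differ greatly between lines and schedules. A flask full of fluorescent cells may have Nq well below one, while a nearly empty flask holds enough competent cells to recover reliably. The ranking can therefore reverse.

Measure p directly. For each line, dose and schedule, wash n independent cultures, alongside controls given only the first drug. Inspect weekly for multiplying cells and confirm positives by passage. If x regrow by a preset day, report x/n with a binomial interval, and compare the lines on that. Keep the negatives longer to catch late recovery.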